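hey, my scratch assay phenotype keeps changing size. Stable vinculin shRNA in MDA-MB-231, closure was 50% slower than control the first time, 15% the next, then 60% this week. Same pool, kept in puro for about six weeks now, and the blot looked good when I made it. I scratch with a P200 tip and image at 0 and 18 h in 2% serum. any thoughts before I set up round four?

My bet is scratch and confluence variation. A pool steadily losing its knockdown should give a fading phenotype, and your biggest effect came last. All three runs point the same way, so the slowing is probably real.

P200 scratches vary a lot in width, which distorts percent closure: the same 300 µm advance closes 60% of a 500 µm gap but only 38% of an 800 µm one. Before round four, reanalyze your images as distance moved (area closed divided by wound length), and plot control and knockdown separately. If the runs converge, width was the problem. If controls had nearly closed in round two, the knockdown had time to catch up and you need an earlier endpoint. Check the time zero images for patchy monolayers too, since vinculin-depleted cells may attach less well or peel at the edge.

For the next run, seed counted cells to be just confluent the following day, starting around 200,000 to 250,000 per well in a 24-well plate. Coat with 10 µg/ml fibronectin, since vinculin phenotypes depend on the substrate, and keep the serum lot fixed. Use a passage-matched control shRNA pool, with both off puro for the assay. Scratch four wells each against a ruler, wash twice gently, and image three marked positions per well at 0, 6, 12 and 18 h. Take the slope while the gap is still open, and count each day's experiment as one replicate.

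Proliferation is the next suspect, though probably a small one over 18 h in 2% serum. Count a parallel well at the start and end, and only bother with mitomycin C if the lines differ. Lyse another for a vinculin blot, as six weeks is long enough to warrant a recheck, and thaw an early vial if expression has crept back.

If it still bounces around, switch to silicone culture inserts for a fixed gap, or track sparse single cells, which suits 231s because they move individually anyway.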